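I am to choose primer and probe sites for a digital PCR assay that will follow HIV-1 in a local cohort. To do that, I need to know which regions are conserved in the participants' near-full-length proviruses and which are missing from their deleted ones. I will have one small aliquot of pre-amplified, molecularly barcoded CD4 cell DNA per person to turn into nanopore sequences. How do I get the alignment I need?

My probe choices depend on having both long and deleted genomes in that alignment. Fractionating to rescue the long ones would waste template, because they survive four ten-cycle rounds with cleanups. That schedule holds bands from 700 bp to 10 kb and provides enough DNA to sequence. I will therefore amplify each aliquot unsorted with LongAmp Taq and universal primers, using ten-minute extensions at 65°C. Between rounds, I will purify with 1.0× beads and reseed fresh mix with 10 µl from 30 µl of eluate. Then I will pick sites from the deduplicated consensus sequences.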